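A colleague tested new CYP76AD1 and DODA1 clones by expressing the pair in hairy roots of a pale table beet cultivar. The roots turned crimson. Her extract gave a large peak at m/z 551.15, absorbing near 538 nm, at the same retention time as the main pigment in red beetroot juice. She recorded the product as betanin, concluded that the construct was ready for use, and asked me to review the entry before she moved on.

Pigment in such experiments gets its glucose from the host, whose enzymes decide the position. When Nicotiana benthamiana receives only these two genes, the likely main product is gomphrenin I, which shares betanin's mass and color and must be distinguished by retention time against both standards. Her host, however, is beet, whose own pathway glucosylates at position 5 and normally ends in betanin. The usual reading therefore holds, and the retention match to beetroot supports it. I approved the entry as written, and she can start using the construct.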